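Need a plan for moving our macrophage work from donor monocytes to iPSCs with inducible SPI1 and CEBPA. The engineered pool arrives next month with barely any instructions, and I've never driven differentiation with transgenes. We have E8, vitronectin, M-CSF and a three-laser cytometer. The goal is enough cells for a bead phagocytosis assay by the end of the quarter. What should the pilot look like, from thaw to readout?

Thaw into E8 on vitronectin with 10 µM Y-27632 overnight, passage twice and bank ten vials. Ask the supplier now about the inducer and selection marker.

Assuming Tet-On, seed 10,000 and 25,000 cells/cm² and compare 0, 0.3 and 1 µg/mL doxycycline. After two days, switch to RPMI with 10% FBS and 50 to 100 ng/mL M-CSF, continuing dox. Keep floating cells when feeding, as they may be myeloid.

On days 7 and 14, measure yield, viability, CD45, CD11b and CD14. Give ten fluorescent beads per cell for two hours, alongside donor macrophages and a cytochalasin D control for surface binding.

Allow five weeks, then scale the winner. If conversion is poor, reselect and prime mesoderm with BMP4, CHIR99021 and VEGF. Keep donor monocytes as your deadline backup.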